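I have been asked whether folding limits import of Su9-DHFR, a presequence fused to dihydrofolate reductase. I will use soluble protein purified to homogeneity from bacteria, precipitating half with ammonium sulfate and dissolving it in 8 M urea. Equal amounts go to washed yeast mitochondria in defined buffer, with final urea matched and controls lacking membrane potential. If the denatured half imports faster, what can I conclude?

I am comparing a harshly treated sample with an untouched one, and such treatment can remove bound partners as well as change the protein. Two variables would then move together. With Su9-DHFR made in reticulocyte lysate, precipitation and urea can lower import, probably by taking away targeting factors, which is why that material should go straight to the mitochondria in its lysate.

But there must be partners present to lose. My protein is pure and never meets lysate, so both halves start without those factors. I can run the comparison as planned, measuring protease-protected mature protein against input at early times. Faster import of the denatured half would support the ordinary reading, that unfolding the passenger limits the rate under these conditions.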